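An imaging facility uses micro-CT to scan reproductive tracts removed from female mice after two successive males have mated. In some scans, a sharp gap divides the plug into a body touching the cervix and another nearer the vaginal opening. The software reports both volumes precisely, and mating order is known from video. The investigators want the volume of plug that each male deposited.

Let the first male deposit volume A, of which L is lost, and let the second deposit B, assumed fully retained. Suppose an amount x of B joins the older material on the cervical side of the gap. The cervical and rear volumes are then

C = A − L + x and R = B − x.

Reading R as the second male's plug understates it by x. Reading C as the first male's remnant overstates it by that same x. Adding gives C + R = A − L + B, so the total retained is measurable. However, two equations cannot fix four unknowns, and finer resolution only sharpens C and R.

Nor does a sharp gap prove that x is zero, since cleanly divided bank vole plugs can carry both males' protein in front. That evidence is sparse and supplies no value for x. Isotope labelling could test for mixing in mice.

Therefore, report C, R and their sum, leave A and B missing, and count these exclusions. Obtain each male's plug size by scanning after a single mating, following at least a week's rest. With no rival, both x and displacement vanish.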